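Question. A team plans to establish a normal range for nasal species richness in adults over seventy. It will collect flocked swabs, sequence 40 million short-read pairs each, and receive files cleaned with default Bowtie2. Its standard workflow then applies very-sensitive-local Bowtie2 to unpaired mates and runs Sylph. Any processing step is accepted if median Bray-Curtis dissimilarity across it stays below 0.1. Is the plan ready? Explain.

Model answer. The quality check weighs things by abundance, whereas the endpoint counts them equally. Under that mismatch, a step can eliminate most of the kinds present and still pass, provided that they are rare.

The second host filter is such a step. It would probably meet the Bray-Curtis limit while lowering the range, which readers might attribute to old age. The lost species could be genuine or could be artefacts of human reads, so neither count is established as correct.

The plan is not ready, because this filter can cut nasal Sylph richness to about a third, even in previously cleaned files. The team should generate default end-to-end and sensitive unpaired versions against T2T-CHM13, retain intact pairs, and measure each swab's richness loss. It should publish both ranges, each for use only with identically filtered samples.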